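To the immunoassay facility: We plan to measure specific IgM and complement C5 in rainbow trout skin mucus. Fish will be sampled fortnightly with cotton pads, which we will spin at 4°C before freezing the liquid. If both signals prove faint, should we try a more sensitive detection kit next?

First consider the fibres that your sample crosses. Solids meant only to carry a liquid can keep some of its contents. Certain membranes used in RNA research, for unknown reasons, retain free RNA that should pass through, and the amount depends on the product.

Your pads may likewise keep protein, making well-supplied mucus look poor. That is only a suspicion for trout, but in salmon, cotton loses both your targets. Medical wipes preserve specific IgM and lose C5, while gauze does the opposite, so one replacement may not serve both assays.

Before buying a kit, scrape mucus from spare trout and divide each sample into 300 µL aliquots. Spin these through filters holding cotton, wipe, gauze or nothing. For each protein, adopt the material whose concentrations stay closest to the absorbent-free control.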